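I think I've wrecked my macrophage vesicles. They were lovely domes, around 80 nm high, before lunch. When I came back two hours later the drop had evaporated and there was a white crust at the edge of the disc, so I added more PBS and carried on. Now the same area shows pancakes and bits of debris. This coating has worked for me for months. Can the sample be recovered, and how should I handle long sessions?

That sample can't be recovered for height or shape measurements, I'm afraid. As the drop evaporated, the concentrating salt drew water out of the vesicles, and the receding liquid edge flattened or tore them. Adding PBS dissolves the crust but won't rebuild them. There's no reason to change your coating, and your morning images should be fine, apart from any late ones showing declining heights.

Start again with a freshly coated disc and another aliquot. Rinse the cantilever holder with ultrapure water to remove the salt, check that none has crept towards the scanner, and change the probe, which has probably collected debris. If the new disc also shows pancakes, lower the force and check the buffer and aliquot.

For long sessions, a closed fluid cell or a covered dish holding 2 to 3 mL is best. If you have to use an open drop, use as much as the holder safely allows, often around 100 µL, fit an evaporation cover, and put damp tissue inside the enclosure, clear of the electronics. Check it every 20 to 30 minutes until you know how quickly it shrinks.

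Replace evaporated volume with small additions of ultrapure water, because the salt stays behind and topping up with PBS makes the drop steadily saltier. If you can't judge the loss, exchange the liquid several times with fresh PBS, always leaving the surface covered. Do this well before the drop looks low, since vesicles can shrink osmotically while still submerged.

For breaks, withdraw the tip and move the disc, under plenty of buffer, into a sealed Petri dish with wet tissue. Preparing a spare disc each morning and storing it the same way makes an accident much less costly. It also helps to rescan a reference field every hour or so and stop if the heights fall consistently. If you have no material left, report only the images from before lunch.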